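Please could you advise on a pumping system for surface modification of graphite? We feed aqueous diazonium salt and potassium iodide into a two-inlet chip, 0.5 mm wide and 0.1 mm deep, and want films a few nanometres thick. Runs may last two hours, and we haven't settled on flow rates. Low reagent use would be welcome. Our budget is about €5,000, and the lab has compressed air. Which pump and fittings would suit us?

I'd buy a good dual syringe pump, such as a Harvard Pump 11 Elite or KD Scientific Legato, which should leave money for fittings. It holds the flow as deposits change the channel's resistance. Check syringe capacity, as compact models stop at 10 mL.

Use two 10 or 25 mL gastight glass syringes with PTFE plunger tips. Start near 0.2 seconds of residence (channel volume divided by total flow). For a 10 mm channel, that means 75 µL/min per inlet, or 9 mL of each solution in two hours. Slower flow saves reagent but can give thinner films, probably because iodine accumulates and traps the aryl radicals. The optimum varies, so compare 15, 75 and 300 µL/min in equal short runs, then build thickness with time.

Connect the syringes with 1/16 inch FEP tubing of 0.25 to 0.5 mm bore, PEEK Luer adapters and 1/4-28 flangeless fittings, if those match your chip. Add a shut-off valve to each inlet and a wide, open outlet. Avoid steel, which iodine corrodes and which can reduce diazonium salts.

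A pressure controller on your compressed air is better if you need very steady stripe edges or ice-cooled reservoirs. However, two channels with the flow sensors you'd need could exceed your budget.

Nitrogen bubbles and precipitates are likely to trouble you more than pulsation, so degas the water, filter the solutions and start near 1 mM diazonium, rising towards 10 mM if films stay thin. Wrap that syringe in foil with a cold pack, and flush with water as soon as each run ends.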